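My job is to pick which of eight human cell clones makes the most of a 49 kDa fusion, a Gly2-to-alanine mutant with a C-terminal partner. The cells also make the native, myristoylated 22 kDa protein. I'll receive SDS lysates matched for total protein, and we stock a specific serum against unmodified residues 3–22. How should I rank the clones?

Unequal growth would be most people's worry, but the lysates will already be matched for protein.

What catches my eye is that one detector will face two versions of its target, and a version that doesn't meet its requirements can vanish from the record. In photoelectron spectroscopy, an intermediate state can go unseen, possibly because the light pulse hasn't enough energy to ionise it. Here, a serum against a bare N-terminal peptide may give little or no band for the myristoylated protein, despite SDS and despite Gly2 lying outside the peptide. The native protein could look much scarcer than it is.

Yet the native band never enters my ranking. I'm comparing only the fusion, which runs well clear of it and, without Gly2, can't be myristoylated in any clone.

I'll run all eight lysates on one gel, blot with the serum as usual, and take the clone with the strongest 49 kDa band in an unsaturated exposure.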